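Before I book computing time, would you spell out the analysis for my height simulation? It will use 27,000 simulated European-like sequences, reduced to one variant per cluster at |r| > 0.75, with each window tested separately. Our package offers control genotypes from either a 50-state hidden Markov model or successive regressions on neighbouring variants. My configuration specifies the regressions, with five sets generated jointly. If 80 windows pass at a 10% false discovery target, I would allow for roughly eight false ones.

Your plan is sound. Synthetic negative controls like these are called knockoffs, and the choice of generator matters. In thinned, simulated European-like sequencing data with separate window tests, the 50-state hidden Markov option exceeds the false discovery target for common and rare variants. Your configuration uses five sets of sequential regression knockoffs, which hold the target for both classes in that same setting.

1. Thin the variants as you propose. Save the cluster memberships, because thinning can drop a causal variant and a hit implicates its whole cluster.

2. For each variant in turn, choose its most correlated neighbours within 100 kb that have |r| > 0.05. Take no more than the cube root of the sample size, which for you is 30.

3. Regress the variant on those neighbours and on any knockoffs already made for them. Add permuted residuals to the fitted values, producing the five sets jointly.

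4. Apply exactly the same test to each real window and its five knockoffs, and convert each p-value to T = −log10(p). Include the top 10 ancestry principal components, since knockoffs alone leave some ancestry confounding.

5. For each window, note whether the real version or a knockoff has the largest T. Subtract the median of the other five scores from that largest score to get the margin.

6. For each candidate threshold t, look at windows with margins of at least t. Count those won by the real version as R and those won by a knockoff as K.

7. Find the smallest t for which (1 + K)/(5 × max(1, R)) ≤ 0.10, and select the real winners whose margins reach it.

The target limits the average false fraction, so eight out of 80 is a reasonable rough allowance. Book the time and run the configuration you have.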